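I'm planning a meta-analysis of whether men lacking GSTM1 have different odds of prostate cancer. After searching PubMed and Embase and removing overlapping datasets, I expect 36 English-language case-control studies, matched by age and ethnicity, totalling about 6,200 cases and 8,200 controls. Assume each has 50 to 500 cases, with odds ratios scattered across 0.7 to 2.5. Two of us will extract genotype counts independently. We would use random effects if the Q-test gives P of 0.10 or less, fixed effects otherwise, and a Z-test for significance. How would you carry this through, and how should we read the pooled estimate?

The usual GSTM1 PCR cannot distinguish one gene copy from two, so you cannot check controls for Hardy-Weinberg equilibrium. That costs you a quality check, but your question concerns null versus present, which is exactly what the assay measures. Go ahead with that contrast.

Reconcile the two extractions, calculate each log odds ratio and its variance, and pool with inverse-variance weights. An average study will have a standard error of roughly 0.2, so chance explains much of your spread, though probably not all. Your rule will likely select random effects. Report I², tau² and a prediction interval alongside the Z-test, then examine ancestry and control source, omit each study in turn, and inspect a funnel plot.

With nulls at around half of controls, expect a 95% interval of roughly 10% either side of the pooled odds ratio. An estimate of 1.3, for example, would be clearly significant and would mean about 30% higher odds in null men, averaged across these populations. If the larger studies agree, read it as a modest association.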